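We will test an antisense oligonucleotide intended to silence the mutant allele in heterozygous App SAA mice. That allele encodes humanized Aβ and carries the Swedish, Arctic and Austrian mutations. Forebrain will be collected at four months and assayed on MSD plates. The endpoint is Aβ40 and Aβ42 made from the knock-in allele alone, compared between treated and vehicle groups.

Measurements will use the V-PLEX 6E10 kit. Where the aim is sensitive detection in four-month-old homozygous brain, the 4G8 kit does better despite the Arctic change in its epitope. Our animals, however, also make mouse Aβ from their normal allele, and the endpoint excludes it. Because 4G8 detects both forms, it would obscure the knockdown however sensitive it proved. Human-selective 6E10 measures the product we intend to suppress. We will therefore express each treated animal's 6E10 concentrations as percentages of the vehicle mean.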